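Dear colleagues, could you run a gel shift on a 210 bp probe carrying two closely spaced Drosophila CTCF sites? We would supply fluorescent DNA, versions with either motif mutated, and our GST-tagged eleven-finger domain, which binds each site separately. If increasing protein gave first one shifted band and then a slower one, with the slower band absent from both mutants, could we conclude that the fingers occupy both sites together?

Thanks for the request. Whenever a domain replaces a complete protein, we consider whether it has lost contacts or stability that binding requires. Fly CTCF's fingers can fail to shift genuine sites, which is why untested candidates are screened with bacterially made full-length GST-CTCF, and why a blank with the fingers is inconclusive.

That difficulty arises only at a site that the fragment cannot bind adequately by itself. Yours already binds both, and the fingers are well suited to separating singly from doubly occupied probe.

So yes, that pattern would support simultaneous occupancy in vitro, and your preparation is all we need. We'll incubate the titrations for 15 minutes at room temperature, then run them on a 3.5% native gel in TAE at 4°C and 12 V/cm for three hours.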